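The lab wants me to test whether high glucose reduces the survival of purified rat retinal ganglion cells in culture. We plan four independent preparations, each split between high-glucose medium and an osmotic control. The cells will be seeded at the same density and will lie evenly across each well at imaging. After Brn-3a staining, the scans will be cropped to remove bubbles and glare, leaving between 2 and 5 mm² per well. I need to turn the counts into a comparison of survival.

Unequal areas give me a moment's pause, because they matter in retinal flat mounts. There, ganglion cells are several times more crowded centrally than at the edge, and a specimen with less periphery has a higher average. People with such mounts need to align them on the optic disc and compare the part common to all.

That problem needs a density gradient, and these cells lie evenly across the well. At 200 cells per mm², a 2 mm² crop should hold about 400 cells and a 5 mm² crop about 1,000. Both give 200. The smaller crop is a little noisier, but cutting away its edge pushes the expected value neither up nor down, whatever the reason for the cut. Trimming every scan to a common outline would only discard usable cells.

Count divided by area will do, so these are my steps:

1. I'll code the images so that cropping and counting are blind to medium.
2. I'll convert each crop's area to square millimetres using the microscope calibration.
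3. I'll count Brn-3a-positive nuclei with the same threshold and size limits throughout. Nuclei touching the top or left border count, and those touching the bottom or right do not.
4. I'll divide each well's count by its own retained area.
5. I'll average the replicate wells for each medium within each preparation, since the preparation is my independent unit.
6. I'll divide the high-glucose mean by the control mean for each preparation. For example, 160 against 200 cells per mm² would be 80% relative survival.
7. I'll run a paired t-test on the log densities from the four preparations and convert the mean difference and its confidence interval back to a ratio.

I'll keep every crop at its full usable size and report relative survival from plain cells per square millimetre.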